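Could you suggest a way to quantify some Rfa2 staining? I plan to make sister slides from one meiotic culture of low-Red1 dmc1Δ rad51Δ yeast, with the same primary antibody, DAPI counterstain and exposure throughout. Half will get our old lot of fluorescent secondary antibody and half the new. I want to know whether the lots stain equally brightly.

The obvious measure is a total, and totals mislead when they are attributed to just one of several contributors. Sequencing reads left after removing host matches, for example, overstate bacterial DNA because host repeats remain among them.

Your spreads will probably contain DAPI-poor RPA clumps, which are common at low Red1 and would inflate an estimate of resection. But you are asking only about staining brightness. Sister slides sample the same mixture of clumps and foci, and primary antibody on either is a legitimate target for the secondary.

Simply sum the Rfa2 signal over each whole spread, subtract background, and compare the lots across replicate slides at an unsaturated exposure.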